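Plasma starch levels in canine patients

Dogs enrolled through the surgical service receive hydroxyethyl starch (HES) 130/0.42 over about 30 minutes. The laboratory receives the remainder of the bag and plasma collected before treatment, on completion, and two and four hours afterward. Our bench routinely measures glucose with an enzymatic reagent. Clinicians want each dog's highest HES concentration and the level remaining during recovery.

Enzymatic reagents miss glucose units carrying hydroxyethyl groups, and the share of those units rises in circulating HES. In pigs, most of that rise is complete when a half-hour infusion ends.

1. Digest plasma and bag standards in hot alkali, precipitate with ethanol, hydrolyze with acid, and neutralize. Identical handling keeps recoveries comparable.
2. Assay every hydrolysate both enzymatically and with o-toluidine, because the latter also counts substituted units.
3. **Report the o-toluidine concentration throughout, including the peak.** The enzymatic value is likely to be low already on completion. Anticipate o-toluidine results about 15–30% higher from then through four hours.
4. Check agreement in ice-cold pretreatment plasma spiked from the bag and processed immediately. Never use the completion sample for this or to rescale the assays, since doing so would hide a real difference.
5. Calculate substitution as 1 − U/T, using unsubstituted glucose U and total glucose T. Examine the bag-to-first-sample change separately from later drift, because stable later values can conceal an early jump.

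The expected gap rests on limited evidence from one product in pigs. Step 5 shows whether dogs follow the same timing.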